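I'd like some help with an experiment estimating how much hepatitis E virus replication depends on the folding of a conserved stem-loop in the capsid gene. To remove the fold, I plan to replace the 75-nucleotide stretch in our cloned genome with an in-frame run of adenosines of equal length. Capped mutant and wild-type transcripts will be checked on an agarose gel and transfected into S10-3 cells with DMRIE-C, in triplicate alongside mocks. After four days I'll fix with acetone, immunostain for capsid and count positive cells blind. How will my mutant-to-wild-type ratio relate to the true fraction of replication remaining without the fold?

I'll follow the mutant from template to stained cell. First the polymerase must copy 75 consecutive adenosines. Phage polymerases slip on long homopolymers, so the transcripts will probably vary in length, and many will lose the reading frame. A few nucleotides gained or lost in a genome of about 7.2 kb are invisible on agarose, so the gel will look reassuring.

Once inside the cell, the RNA can still make its replicase from ORF1, upstream of the change. It may replicate and produce the subgenomic capsid message, although the viral polymerase may also slip on the run.

Then a ribosome reaches the insert. In frame, it encodes 25 lysines, all from AAA codons, and this is a potent stalling signal in mammalian cells. Ribosomes slide, change frame or collide, triggering destruction of the nascent protein and potentially the message. Roughly a dozen consecutive AAA codons can already reduce expression substantially, so I expect a large effect from 25. Any capsid that is completed has also exchanged 25 native residues for polylysine, which may impair its stability or antibody recognition.

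Finally, I count cells with enough capsid to see. The substitution directly damages production of that very protein, so a cell replicating the RNA well could score negative. Mocks and wild type cannot reveal this, and I would expect few positives even if the fold did nothing.

Your ratio will therefore most likely underestimate the replication remaining, possibly reading near zero, and exaggerate dependence on the fold by an amount you cannot correct for. I would instead disrupt pairing with synonymous substitutions, then restore it with compensatory changes where the code allows. I would also check that each variant makes capsid equally from a non-replicating expression construct, and measure viral RNA against a polymerase-dead control to account for leftover input.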